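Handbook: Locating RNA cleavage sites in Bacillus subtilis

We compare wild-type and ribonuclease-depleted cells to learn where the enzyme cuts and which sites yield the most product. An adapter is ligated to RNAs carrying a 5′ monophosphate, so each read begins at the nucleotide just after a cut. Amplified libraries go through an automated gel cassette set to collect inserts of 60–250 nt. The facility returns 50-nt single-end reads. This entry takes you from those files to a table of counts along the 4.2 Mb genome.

1. Before aligning, search the raw reads for the 3′ adapter and plot its starting position. The cassette setting does not guarantee a minimum insert, and as many as half the reads can reach adapter when none should. Supply our actual primer tail, which default quality checks may miss. If it is undocumented, look for a recurring sequence after genome-matching prefixes.

2. Trim the adapter and record each insert's length. Leave the 5′ end alone, because it marks the cut. Align both trimmed and adapter-free reads end-to-end. Without trimming, reads with more than a few adapter bases are rejected, and sites yielding short fragments look weak.

3. Match the 5′ prefixes of unaligned reads exactly, removing one 3′ base per round and retiring each read once it matches. Call an insert short only if adapter follows, since errors and mispriming also end matches. Skip this step if adapter is rare and nearly everything aligns whole.

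4. Set a minimum of about 14–16 nt, and adjust it using shuffled reads. A k-base sequence has roughly 2G/4^k chance matches in G bases, which here means 0.5 at 12 nt and 0.03 at 14 nt. List shorter matches as tentative.

5. Count first bases by strand, giving 1/n to each of n equally good locations, and keep a unique-only table. Separate full-length reads, adapter-confirmed short inserts and other rescued prefixes. These classes can come from different sites, which a pooled total would hide.

6. Compare regions at each length using (reads in regions / all mapped reads of that length) / (total region length / G). Uniform coverage gives 1. Include control regions, and confirm patterns with unique reads, requiring adapter for short ones.

7. Check that the mapping gain agrees with the number of adapter-bearing reads long enough to map, and that recovered ends gather at known cuts. Scattered ends suggest chance matches.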